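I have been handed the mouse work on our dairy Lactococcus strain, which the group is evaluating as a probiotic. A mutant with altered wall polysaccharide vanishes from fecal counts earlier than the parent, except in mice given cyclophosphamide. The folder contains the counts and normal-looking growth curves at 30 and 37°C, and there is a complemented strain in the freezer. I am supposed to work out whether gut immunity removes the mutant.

Counts from a mouse reflect growth at that animal's temperature as well as clearance. Mice get close to 38°C every night, and cyclophosphamide can take about a degree off. My mutant might tolerate 37°C, fail just above it and simply prefer the cooler animals.

So my first job is to run all three strains at 30, 36, 37, 38 and 39°C, in broth and spot assays, three separate times. I will probe the wells, aiming for ±0.2°C, and see whether mutant rate divided by parent rate falls and whether complementation restores it.

I also need day and night core readings from both groups. If the ratio is worse at untreated temperatures, I will warm dosed mice to match controls and compare the parent-minus-mutant gaps in mean log10 counts. Losing the rescue would point to heat.

Keeping it would not prove immunity, because the drug also alters the mucosa and microbiota. The cooling idea rests on limited fungal lung evidence, so I must test it here before believing it.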